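Does a growing culture still contain what you put into it? In T cells infected with an HIV reporter, integrated viral copies dwindle within a week. Cells expressing viral genes are probably outgrown, so a late count understates how much integration occurred.

In yeast given an editing plasmid with a repeated promoter, large colonies are often unedited. Recombination probably deletes the costly machinery while sparing the marker. In both cases, growth seems to favour cells relieved of a load.

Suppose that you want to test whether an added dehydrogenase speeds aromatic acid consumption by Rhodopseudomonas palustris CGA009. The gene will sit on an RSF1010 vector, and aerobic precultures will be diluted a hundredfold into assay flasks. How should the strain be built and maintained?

The plasmid is your load, and cells without it could spread during regrowth, making a useful enzyme look ineffective. Unlike the yeast, they may need no marker, only an antibiotic that kills weakly, although that explanation is unproven.

Default to gentamicin. Kanamycin holds pBBR1 carrying the red reporter mRFP equally well, but switching to RSF1010 or to lacZ leaves fewer plasmids than chromosomes.

1. Build with gentamicin resistance and select at 300 µg/mL.
2. Time wild-type arrest in your medium, then plate without antibiotic and watch ten days for survivors.
3. At mid-exponential phase, measure the dehydrogenase plasmid itself by qPCR against chromosomal dxs. Treat a ratio below one as poor maintenance.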